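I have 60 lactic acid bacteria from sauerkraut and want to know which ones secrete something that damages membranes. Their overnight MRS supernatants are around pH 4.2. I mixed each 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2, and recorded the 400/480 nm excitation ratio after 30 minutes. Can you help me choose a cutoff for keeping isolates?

Repeat the plate before choosing one. Acidic, lactate-rich supernatant can dim pHluorin2 and erase both excitation peaks despite that much MES, so low and normal ratios may both be false.

Bring every supernatant to pH 6.2 with NaOH, then read 520 nm emission with excitation at 400, 440 and 480 nm. Accept a ratio only if F440 < (F400 + F480)/2, which confirms the trough between the peaks. Check apparent negatives too. Measure the pH of failing wells and retest them. Keep isolates whose valid ratios fall at least halfway from sterile medium to a 10 µg/mL nisin control.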